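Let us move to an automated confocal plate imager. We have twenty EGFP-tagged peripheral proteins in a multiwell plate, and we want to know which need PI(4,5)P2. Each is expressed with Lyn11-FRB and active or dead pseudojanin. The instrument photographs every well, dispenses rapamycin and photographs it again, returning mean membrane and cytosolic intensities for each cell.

Most people divide after by before and compare active with dead, which hides any protein that Lyn11-FRB has already displaced. Every well contains that anchor, and every baseline becomes 100%. So add wells without it, matching expression, DNA and timing. Before rapamycin, compare 100 times membrane over membrane plus cytosol, with no further scaling. We do not know how many proteins are affected, so check each. Then retest your negatives without the anchor, using about 14 hours of constitutively active 5-phosphatase IV against inactive enzyme and protein alone.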